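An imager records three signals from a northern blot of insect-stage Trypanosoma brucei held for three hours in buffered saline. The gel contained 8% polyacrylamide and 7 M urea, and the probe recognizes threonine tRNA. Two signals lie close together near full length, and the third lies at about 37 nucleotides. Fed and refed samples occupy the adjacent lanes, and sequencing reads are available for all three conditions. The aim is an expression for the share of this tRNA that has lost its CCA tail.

Begin with how signal arises. A body probe binds intact and tailless molecules about equally, so each background-corrected, unsaturated intensity is proportional to the number of molecules present. Call the close signals U, for upper, and L, for lower. The 37-nucleotide signal is a 3′ half and belongs to neither population. The trimmed fraction is therefore either U/(U + L) or L/(U + L). These sum to one, so choosing wrongly gives the complement of the answer.

Next consider how position arises. Mobility depends on length and on shape. Removing three nucleotides shortens the tRNA by only about 4%, and stable hairpins can persist in urea, so a change in folding could outweigh the shortening. That explanation is unproven, but the outcome in this system is known: the tailless threonine tRNA runs above the intact one. Length alone therefore cannot choose the numerator.

The choice needs a property that depends directly on the tail, which leads to this procedure.

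1. Deacylate the RNA and ligate an adapter on a splint requiring the entire CCA. Intact molecules shift, so L should be depleted while U remains. Alternatively, CCA-adding enzyme should transfer signal downward from U to L.

2. Failure to ligate could also indicate a precursor, so confirm that U lacks leader and trailer signal. Its persistence after mild alkali excludes charging.

3. A trimmed population must also appear in the reads. Count complete, partial and absent tails, allowing for the genome's lack of the tail. Expect tailless reads and U to rise with starvation and fall on refeeding, without exact numerical agreement.

4. Use matched transcripts with and without CCA as further support, remembering that they are unmodified.

Once ends, reads and timing agree, the trimmed fraction is U/(U + L). For another tRNA, organism or gel, determine the numerator afresh.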